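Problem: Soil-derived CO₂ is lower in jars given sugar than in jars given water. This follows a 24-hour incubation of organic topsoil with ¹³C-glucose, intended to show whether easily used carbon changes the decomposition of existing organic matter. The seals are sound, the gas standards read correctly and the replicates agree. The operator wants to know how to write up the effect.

Writing "glucose inhibited decomposition" could reverse the true response. Native respiration can fall while gross nitrogen mineralisation increases severalfold.

Possible cause: The community is respiring the sugar but still breaking down organic matter for its nitrogen.

Check: Rerun the gas jars with a parallel ¹⁵N pool dilution assay. An ordinary ammonium test is inadequate because uptake masks release. Give three matching sets of glucose and control jars about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl, evenly mixed. Extract with 1 M KCl at 0, 4 and 24 hours, recover ammonium by diffusion, and measure its nitrogen per soil mass (M) and ¹⁵N atom% excess (E). For each interval t, calculate:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Action: If both fluxes are below their controls, a slowdown is better supported. If mineralisation is above its control, report decoupling. Acceleration remains unproven, since microbial turnover also releases ammonium.

Scope: Evidence is narrow, and nitrogen-rich soils may respond little, so check each soil. Gas data suffice when the question is only short-term native carbon loss.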